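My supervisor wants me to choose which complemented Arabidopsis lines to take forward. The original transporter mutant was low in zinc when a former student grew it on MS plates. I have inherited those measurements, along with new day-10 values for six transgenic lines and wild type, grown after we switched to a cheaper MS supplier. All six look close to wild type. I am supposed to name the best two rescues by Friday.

The natural first move is to pick the two lines nearest wild type. But that only shows rescue if the uncomplemented mutant would have been low on these plates. Commercial MS sometimes contains citrate, which isn't in the standard recipe, and one product has 50 µM. It can pull seedling iron down and create a zinc difference between genotypes. If our old powder had it and the new one doesn't, a useless construct could look successful.

I'll ask both suppliers for full compositions and mix my own MS from individual salts. Portions will get 0, 50 or 100 µM citrate at pH 5.7. Wild type, mutant and candidates go on each, with both powders alongside if I can get them. I need at least three pools of around 200 ten-day-old seedlings per combination.

Then I'll express zinc and iron relative to wild type, test the genotype-by-citrate interaction and judge rescue only where the mutant is clearly low. Little evidence exists on how general this effect is, so our mutant may be indifferent. Friday's choice must wait.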